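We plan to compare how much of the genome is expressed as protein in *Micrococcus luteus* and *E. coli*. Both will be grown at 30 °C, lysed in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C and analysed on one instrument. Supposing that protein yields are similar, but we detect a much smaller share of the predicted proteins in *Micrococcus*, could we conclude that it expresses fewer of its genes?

Not from that alone, because one treatment would be acting on two very differently wrapped samples. Where permeability differs, the better sealed sample tends to look emptier. RNA staining in tadpoles shows this well: the notochord, a rod in the tail, stains readily when freshly cut open but only weakly when intact, even though the RNA is there.

*Micrococcus*, with its thick wall, may be your sealed sample. If so, you would be crediting the organism with an economy that your extraction created. I can only suspect this, as some thick-walled bacteria respond well to TFA.

Similar yields would not settle it. In *Staphylococcus aureus*, TFA can leave no survivors and extract a normal-looking amount of protein while giving about 65% fewer peptides than bead-beating. The wall is a plausible but unconfirmed explanation. Validate your lysis by peptide identifications in *Micrococcus* first. From one culture, prepare triplicates with TFA and triplicates bead-beaten in buffered 8 M urea. Match peptide loads and acquisition, and disable match-between-runs, which can conceal losses. If beating identifies substantially more, use it for both species.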